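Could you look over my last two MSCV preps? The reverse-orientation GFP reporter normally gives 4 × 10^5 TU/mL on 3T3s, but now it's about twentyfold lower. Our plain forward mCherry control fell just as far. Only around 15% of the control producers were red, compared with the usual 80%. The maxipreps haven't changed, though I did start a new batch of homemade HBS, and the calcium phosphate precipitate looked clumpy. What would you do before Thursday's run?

I'd replace the HBS. Both vectors fell together and only 15% of the control producers were red, so transfection is failing. Clumpy precipitate suggests the new buffer is slightly too alkaline.

- Use an old aliquot if you have one. Otherwise, make 2× HBS (50 mM HEPES, 280 mM NaCl, 1.5 mM dibasic sodium phosphate), checking which phosphate hydrate you're weighing. With a freshly calibrated meter, adjust portions to pH 6.95, 7.05 and 7.15, then filter.
- Test these against the suspect batch in a six-well plate using mCherry. Have everything at room temperature, add the DNA and calcium dropwise to the HBS while bubbling, and put it on the cells within a minute or two.
- Look for a fine, sandy precipitate, change the medium the next morning, and score at 24 to 48 hours. Pick the buffer closest to your usual 80% and freeze single-use aliquots.

If all of them perform poorly, remake the calcium chloride and try healthy, low-passage producers at 60 to 70% confluence.

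If you have no winner by Thursday, use PEI at about 3 µg per µg of DNA, or a lipid reagent. Include mCherry again and check the producers before harvesting. I'd expect the reporter titer to recover along with the control.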